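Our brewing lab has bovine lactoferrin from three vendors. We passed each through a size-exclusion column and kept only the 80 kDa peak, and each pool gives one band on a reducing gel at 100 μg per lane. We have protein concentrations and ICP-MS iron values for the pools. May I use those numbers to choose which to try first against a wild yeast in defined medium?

Yes, those measurements are a sensible basis for choosing. Vendor comparisons go astray when some powders contain lactoferrin fragments, which can inhibit yeast much more strongly than the parent molecule. You kept only the full-size peak, and your heavily loaded reducing gels show no hidden cleavage, so that difference has been removed.

For each pool, divide moles of iron by twice the moles of lactoferrin to obtain fractional saturation. Try the least saturated pool first, using your normal twofold dilution series. Pools with similar saturation should perform similarly at equal protein concentration.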